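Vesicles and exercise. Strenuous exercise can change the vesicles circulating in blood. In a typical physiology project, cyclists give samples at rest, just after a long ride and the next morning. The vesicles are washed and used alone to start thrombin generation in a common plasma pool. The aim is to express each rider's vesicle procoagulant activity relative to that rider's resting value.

Resting samples are weak triggers. Even with corn trypsin inhibitor and added phospholipid left out, the pool's tissue factor pathway inhibitor (TFPI) often makes their curves erratic and incomplete, spoiling every ratio built on them. Neutralise it with inhibitory anti-human TFPI antibodies, giving the plasma 15 minutes at 37°C and titrating from 100 µg/mL. Prepare the pool from citrate tubes selected for low contact activation, so that vesicle-free wells remain flat. Evidence for this application is thin, so establish first that resting curves finish within 90 minutes while treated blanks stay silent.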